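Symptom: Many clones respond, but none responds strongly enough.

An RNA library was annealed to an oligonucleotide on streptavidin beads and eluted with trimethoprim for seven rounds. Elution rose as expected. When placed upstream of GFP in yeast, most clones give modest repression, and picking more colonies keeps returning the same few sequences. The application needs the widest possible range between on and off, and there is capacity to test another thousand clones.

Every surviving RNA had to pair with the bead oligonucleotide. Capture-SELEX therefore depleted aptamers whose own folds occupy the docking site, possibly including the strongest switch. Further picking is unlikely to recover them.

Remedy: Return to the starting library and add about ten rounds of column SELEX on immobilised ligand, eluting with free ligand. Assay individual clones from rounds six, eight and ten, even when those pools barely respond overall. Columns do not reward switching, so allow about 300 clones for a 95% chance at a one-in-100 hit. Retransform outliers to confirm them.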